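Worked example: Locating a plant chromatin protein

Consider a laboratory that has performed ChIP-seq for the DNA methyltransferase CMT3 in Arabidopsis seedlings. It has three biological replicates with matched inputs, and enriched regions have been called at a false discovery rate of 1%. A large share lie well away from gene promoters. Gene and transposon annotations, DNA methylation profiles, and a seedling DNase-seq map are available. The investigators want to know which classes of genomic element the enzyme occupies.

Before refining a peak list, ask what kind of chromatin the protein inhabits. When a transcription factor or co-activator depends on exposed DNA, calls in closed regions are suspect however significant they appear. They are usually distal and tend to fail independent tests, so only peaks overlapping DNase-sensitive regions are retained.

CMT3 does not meet that condition. It recognizes nucleosomes carrying H3K9me2 and maintains methylation in silent, transposon-rich chromatin. An inaccessible site far from a promoter is just where it should be, and an accessibility requirement would erase much of the answer.

The standard analysis is therefore appropriate. Remove known artifact regions, retain enrichment that reproduces across replicates, and handle reads that map to several locations identically in ChIP and input. Intersect the resulting regions with the gene and transposon annotations. For each class of element, compare the observed overlap with that of size-matched random regions drawn from input read positions. Confirm a selection of sites by qPCR in fresh ChIPs. The DNase map plays no part in deciding which regions are reported.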